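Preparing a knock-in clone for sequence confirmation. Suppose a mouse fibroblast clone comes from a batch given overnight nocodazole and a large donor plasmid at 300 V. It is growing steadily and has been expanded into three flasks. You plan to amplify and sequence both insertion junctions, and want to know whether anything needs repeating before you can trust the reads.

Possible concern: Such conditions, in a 4 mm cuvette, kill most cells of at least one mouse fibroblast line. When planning a new delivery, start at 250 V and, as outcomes vary across labs, compare live transfected yields with 300 V.

Diagnosis: That problem concerns how many cells you recover. Your clone is already established, and the deaths of other cells cannot alter its junction sequences, so repeating the electroporation would tell you nothing about them.

Action: Extract genomic DNA, amplify across each junction with one primer outside the homology arm, and sequence as normal.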